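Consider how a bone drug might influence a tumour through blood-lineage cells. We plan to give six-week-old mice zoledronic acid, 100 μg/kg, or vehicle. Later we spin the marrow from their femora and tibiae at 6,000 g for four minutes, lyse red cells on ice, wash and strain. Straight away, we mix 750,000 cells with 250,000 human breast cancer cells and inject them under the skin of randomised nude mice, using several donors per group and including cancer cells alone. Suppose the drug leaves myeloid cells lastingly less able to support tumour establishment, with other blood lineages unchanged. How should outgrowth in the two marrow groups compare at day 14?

Nude mice lack mature T cells but have plenty of myeloid cells, and our recipients never see the drug, so we might wonder whether their own cells will supply the missing support. To erase the difference, they would have to make donor marrow redundant from the outset. However, we place three marrow cells beside every cancer cell, and roughly half of them are myeloid. These act during the first hours and days, when many injected cancer cells die and host recruitment is still building. Both groups draw on the same host supply, which may narrow the gap over time but is unlikely to cancel a head start within two weeks. Because the drug's effect is lasting, washing and transferring the cells will not reverse it.

We therefore expect less outgrowth at day 14 with marrow from zoledronic acid donors than with vehicle marrow, seen as smaller tumours and possibly fewer takes. The more completely support is lost, the closer the treated group should fall to cancer cells injected alone.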